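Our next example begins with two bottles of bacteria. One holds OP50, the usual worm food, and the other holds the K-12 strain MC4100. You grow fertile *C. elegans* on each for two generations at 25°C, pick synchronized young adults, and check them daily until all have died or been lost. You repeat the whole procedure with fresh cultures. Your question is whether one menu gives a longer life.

Choose the generalized Wilcoxon test, and do so before seeing any curves. It weights each death time by the proportion of worms still alive. In R, type `survdiff(Surv(day, dead) ~ food + strata(trial), rho = 1)`.

Why favor the beginning of life's decline? That is where these foods usually differ. OP50 tends to lose more animals in the first ten days or so, but its remaining worms hold on well. Logrank adds early and late differences with equal weight, allowing them to partly cancel. A mean lifespan longer by about a seventh can then come out nonsignificant.

Show the logrank result anyway, using `rho = 0`, but never read it as evidence that any effect must be small. Size comes from the difference in Kaplan-Meier means and its confidence interval, accompanied by age at 75% mortality.

This pattern has a narrow evidence base, so graph log mortality by age and look for early separation in each repeat. If you added Wilcoxon only after logrank disappointed you, label it post hoc and confirm it in a fresh trial.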